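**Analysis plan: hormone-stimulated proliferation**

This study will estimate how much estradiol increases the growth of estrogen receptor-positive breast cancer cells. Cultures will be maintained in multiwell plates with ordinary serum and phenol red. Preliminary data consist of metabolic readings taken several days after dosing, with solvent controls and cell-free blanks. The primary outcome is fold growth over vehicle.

The usual approach, dosing the seeding medium and waiting, can underestimate stimulation because the cells condition their medium, which suppresses the response. We will therefore not interpret flat preliminary readings as saturation by background estrogen. We will seed near 10,000 cells/mL, allow overnight attachment, and completely replace the medium with fresh treatment or vehicle medium at the start and every 24 hours. Re-dosing, higher doses and topping up will not substitute, because they leave the old medium behind. From these cultures, we will calculate (treated − blank)/(vehicle − blank).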